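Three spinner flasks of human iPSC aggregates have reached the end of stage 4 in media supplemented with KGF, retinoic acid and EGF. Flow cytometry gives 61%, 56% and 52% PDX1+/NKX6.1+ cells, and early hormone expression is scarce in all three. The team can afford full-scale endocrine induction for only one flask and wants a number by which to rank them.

Begin with what the gate contains. These media lack a BMP inhibitor, so some double-positive cells may also run an intestinal program, marked by CDX2 and associated with poor endocrine output. Neither the two-marker stain nor scarce early hormone expression excludes this.

Let D be the double-positive fraction of all cells, and T the fraction positive for PDX1, NKX6.1 and CDX2 together. The suspect share of progenitors is s = T/D, leaving a CDX2-negative progenitor fraction of D(1 − s). Since s could lie anywhere from zero to one, it can easily outweigh the small differences in D here.

Therefore, stain all three markers in one tube, gate against definitive endoderm, and provisionally favor high D with low s. If s is high everywhere, test 50 ng/mL Noggin from stage 2 through stage 4 next time.

The formula does not predict yield. Sustained Noggin and stage 2 LDN193189 can both reduce CDX2, but expect an endocrine gain only from the former. With no established threshold for s, induce a small sample from every flask and check the ranking against C-peptide+/NKX6.1+ output.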